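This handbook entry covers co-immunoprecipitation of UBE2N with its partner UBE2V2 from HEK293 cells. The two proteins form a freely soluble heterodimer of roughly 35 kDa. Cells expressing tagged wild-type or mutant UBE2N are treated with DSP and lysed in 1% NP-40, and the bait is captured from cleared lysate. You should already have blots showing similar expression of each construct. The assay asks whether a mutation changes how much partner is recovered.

1. Consider what the bait belongs to. Proteins in large RNA-protein assemblies, such as FMRP, can be lost to the pellet at standard DSP doses and may need about 10 µM. This bait is part of a small soluble pair, with no such assembly to tie into a network, so use the conventional 1 mM.
2. Wash the cells in PBS, because amines in the medium consume the reagent.
3. Add DSP freshly dissolved in dry DMSO, since moisture hydrolyzes it, and incubate for 30 minutes at room temperature. A hundredfold lower dose would risk leaving most pairs unlinked.
4. Stop the reaction with 20 mM Tris, pH 7.5, for 15 minutes so that links do not form during lysis.
5. Lyse, clear and immunoprecipitate as usual. Omit reducing agents, which would break the crosslinks. Process cells lacking tagged bait alongside to reveal background binding.
6. Elute in reducing sample buffer to release the partner, then blot. Divide partner signal by bait signal so that uneven capture is not mistaken for altered binding.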